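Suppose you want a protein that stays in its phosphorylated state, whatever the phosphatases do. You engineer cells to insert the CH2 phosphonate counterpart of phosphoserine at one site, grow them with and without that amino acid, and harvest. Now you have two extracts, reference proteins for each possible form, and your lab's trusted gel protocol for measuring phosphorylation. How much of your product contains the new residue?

The word to notice is "phosphonate." From its higher second pKa, you would predict a weak grip on Phos-tag and a modest shift. In fact, it can hold a protein far above the phosphoserine form, and your trusted long run can wash that band into a haze. So switch off early, while serine and phosphoserine still travel together. Begin around 100–120 minutes, at 25 mA, on an 8% gel. Blot everything, and divide the high, analog-dependent signal by high plus low. We have few examples to generalize from, so confirm the positions with your references.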